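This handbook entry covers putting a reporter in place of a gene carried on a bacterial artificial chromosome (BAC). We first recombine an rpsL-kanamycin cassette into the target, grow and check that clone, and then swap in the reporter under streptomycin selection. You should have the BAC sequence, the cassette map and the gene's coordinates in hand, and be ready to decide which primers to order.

People usually align the cassette with the gene, assuming a temporary, self-driven marker works either way. However, its orientation can determine whether the intermediate is stable in E. coli.

1. At human transthyretin, reverse the cassette, because that works there and the gene's direction fails.
2. At untested loci, build both orientations, because evidence from one locus cannot predict the winner.
3. Keep whichever retains its digest and streptomycin sensitivity after regrowth, since colonies alone prove little.
4. Point the reporter in the gene's direction, because it uses the gene's promoter.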